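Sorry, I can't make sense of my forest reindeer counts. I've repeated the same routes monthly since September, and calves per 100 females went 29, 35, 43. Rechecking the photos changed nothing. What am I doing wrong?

Probably nothing. The ratio can rise through autumn even while calves are dying, most likely because you're seeing a changing mix of animals. Mothers with calves may stay scattered in cover and join larger, more visible groups later than other females, though that explanation is unconfirmed. Herds may also be moving onto your routes.

Chance is the other good candidate. With 100 females per survey, each ratio is uncertain by roughly 12 to 15 either way, enough to explain the rise.

Bootstrap the difference between the first and last months, resampling whole groups. If the interval includes zero, chance could explain it, but timing may still matter. Compare ratios by habitat, route and group size to see where the extra calves appear. For monitoring, use one fixed window each winter, when groups are best mixed. If dates differ between years, don't assume the later count is conservative. Estimate the date effect from your repeat counts, adjust to a common date, and carry that uncertainty into the comparison.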